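A yeast mutant that adds little volume before committing to division looks, at a glance, as though it has rushed the decision. Yet it may wait just as long as a normal cell born at that size, and simply grow more slowly. Volume gained reflects both rate and time.

Likewise, a tumour spheroid that gives more total signal with the dye LysoTracker Deep Red may seem more stressed, when it merely has more living tissue to stain. Both readings blend the interesting property with a mundane one.

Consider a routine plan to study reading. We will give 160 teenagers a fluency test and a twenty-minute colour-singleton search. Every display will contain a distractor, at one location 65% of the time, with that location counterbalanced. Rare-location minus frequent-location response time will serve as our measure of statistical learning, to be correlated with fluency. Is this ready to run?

We are measuring a reduction without knowing the size of the thing reduced, and large things allow large reductions. Distractibility enters here as growth rate did in yeast, and bulk in spheroids. If weak readers are more distractible, they will get undeserved credit for learning, perhaps concealing a real deficit.

The plan therefore needs a third condition. Suppression scores partly measure capture, and we cannot estimate capture without distractor-absent trials. Add them, subtract their mean from that of a reserved half of the rare-location trials, and compute suppression from the other half. Then test whether the link with fluency remains after controlling for capture. Also register an outlier rule, such as squared robust distance above 13.8 on the odd-even plot, because a few teenagers could carry the score's reliability. Report reliability and correlations with and without them.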